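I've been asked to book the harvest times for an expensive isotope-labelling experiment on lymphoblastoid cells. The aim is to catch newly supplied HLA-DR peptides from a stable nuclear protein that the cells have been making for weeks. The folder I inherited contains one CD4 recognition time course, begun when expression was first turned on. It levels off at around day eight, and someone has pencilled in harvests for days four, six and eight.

That curve includes filling the protein pool. Ours is already full, so those harvests could miss early resupply. I need a recovery pilot first.

Twenty minutes on ice in citrate/phosphate (0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1) can strip even class II epitopes from living cells. I'll neutralise, wash, reculture and fix samples from zero hours onwards, comparing unsaturated, background-subtracted responses with unstripped cells. I must verify near-complete loss, viability and peptide presentation for our epitope. Then I'll bracket the recovery with harvests, keeping later ones because label must also enter the protein pool.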